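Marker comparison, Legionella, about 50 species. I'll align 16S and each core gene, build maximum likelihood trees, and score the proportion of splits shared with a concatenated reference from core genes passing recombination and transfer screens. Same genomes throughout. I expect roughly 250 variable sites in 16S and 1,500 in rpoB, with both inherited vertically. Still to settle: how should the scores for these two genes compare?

I have about 47 internal splits to recover in a tree of 50 species, and roughly 97 branches over which substitutions are spread. That gives about two or three variable sites per branch for 16S and fifteen for rpoB. These are crude averages, but short branches will often have no supporting change in 16S while still having several in rpoB.

Does the scoring do anything besides measure that difference? Tree building forces a resolution even where evidence is absent, and a match-or-miss score penalises an arbitrary split as heavily as a well-supported conflict. I therefore should not read a low score as evidence of a different history. But failing to resolve branches is a real weakness in a marker, and both genes face the same rule on the same taxa. Weighting by support would change the numbers, but is very unlikely to reverse them.

Concatenation has a side effect too, since rpoB will probably contribute to its own reference. Among hundreds of core genes its share would be around a percent or less, enough to tip perhaps an occasional split. Rebuilding the reference without it would settle that cheaply.

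I also wonder whether the extra sites are as useful as their number suggests. Many are third codon positions, which can saturate across Legionella. That will erode some deep signal, but it would have to cancel most of a sixfold advantage, and 16S has its own repeated changes concentrated in hypervariable regions.

I expect rpoB to share a clearly higher proportion of splits with the reference than 16S, especially among closely related species. The score will not be six times higher, and rpoB will probably still miss some short or deep branches. With both genes inherited vertically, I would attribute the gap to the amount of phylogenetic information.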